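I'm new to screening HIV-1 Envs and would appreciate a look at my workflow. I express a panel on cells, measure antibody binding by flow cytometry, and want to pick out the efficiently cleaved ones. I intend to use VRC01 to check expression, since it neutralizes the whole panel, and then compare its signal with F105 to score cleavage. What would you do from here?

I would give both of VRC01's jobs to other antibodies. Neutralization doesn't ensure staining, and a glycan-shielded CD4 binding site can make a good Env look both scarce and badly cleaved. How often this happens is unknown, so follow up your dim samples.

Let 2G12 and PGT121 report expression, as each covers isolates the other may miss. Run dilution series of PGT151 and PGT145 for cleaved trimers, and F105, b6 and 39F for non-neutralizing epitopes. For each, calculate (signal − mock)/(expression signal − mock), and let known cleaved and uncleaved Envs define high and low with the same marker.

Advance anything high for PGT151 and low for the non-neutralizers, however faint its VRC01. PGT145 is welcome but optional support. Discard strong non-neutralizer binders, and leave expressed double negatives undecided.

Test everything you haven't discarded against its own cleavage-defective mutant, expecting more non-neutralizer binding with no change in expression. Finish by pulling down plasma membrane Env with a cleavage-independent antibody. Mostly gp120, beside an uncleaved control showing gp160, confirms your call.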